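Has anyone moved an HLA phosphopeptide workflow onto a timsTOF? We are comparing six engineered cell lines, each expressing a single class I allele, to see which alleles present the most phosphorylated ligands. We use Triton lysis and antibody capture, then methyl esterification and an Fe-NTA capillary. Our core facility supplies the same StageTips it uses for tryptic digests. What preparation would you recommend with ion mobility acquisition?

HLA ligands range from very polar to very hydrophobic, depending on the allele, so cleanup losses can masquerade as allele differences. C18 StageTips can miss the polar ones and retain Triton, which suppresses ionization before mobility separation can help.

Go with hydrophilic interaction tips containing 10 µL polyhydroxyethyl aspartamide. Prime them with pH 3 ammonium formate (20 mM) in 90% acetonitrile. Solubilize dried peptides in 10 µL of 200 mM ammonium formate, top up with 90 µL acetonitrile, and spin through at 350 × g. After a 100 µL wash with priming solution, elute in 50% acetonitrile/0.2% acetic acid (100 µL, twice).

Upstream, put Benzonase at 100 U/mL and MgCl₂ at 2 mM into chelator-free lysis buffer, or DNA may jam your capillary. Downstream, esterify methanol-dried peptides in the hood using 80 µL anhydrous 3 M methanolic HCl. Two 15-minute incubations, each followed by drying, suffice, and going longer adds artifacts.

Validation is still thin, and clean preparations may benefit less. Divide one line's spiked eluate between both tip types to check.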